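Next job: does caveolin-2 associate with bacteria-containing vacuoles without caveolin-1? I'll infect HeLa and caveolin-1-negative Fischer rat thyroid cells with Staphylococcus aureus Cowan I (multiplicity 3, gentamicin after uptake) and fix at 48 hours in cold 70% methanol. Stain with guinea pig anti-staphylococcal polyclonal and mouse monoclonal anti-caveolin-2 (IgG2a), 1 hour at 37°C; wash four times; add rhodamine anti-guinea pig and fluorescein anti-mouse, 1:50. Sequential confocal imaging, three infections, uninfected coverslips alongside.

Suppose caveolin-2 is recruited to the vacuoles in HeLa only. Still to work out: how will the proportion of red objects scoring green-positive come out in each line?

Your score depends on green signal at a bacterium meaning caveolin-2, so consider what else could hold the antibody there. The monoclonal might recognise a staphylococcal epitope, but that would take a chance resemblance strong enough to survive washing, which is unlikely.

Binding through the antibody's Fc region needs no such coincidence. Cowan I is exceptionally rich in protein A, which is anchored to the cell wall and binds mouse IgG2a strongly. Cold methanol should leave that activity largely intact while opening the host membranes to antibody, and four ordinary washes won't reverse the binding. The guinea pig IgG will compete for some sites, but you can't rely on it to saturate them, and the secondaries may also bind, depending on their host species. Some protein A may be degraded over 48 hours, but intact cocci should retain plenty. The resulting green rim could easily match or exceed real recruitment, and confocal imaging won't reliably separate a bacterial wall from a tightly fitting vacuole membrane. Your uninfected coverslips will look fine because they contain no protein A, and sequential imaging won't help because the fluorescein really is there.

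I therefore expect most red objects, probably nearly all, to score green-positive in both lines, even if recruitment occurs only in HeLa. That would falsely suggest that caveolin-2 reaches vacuoles without caveolin-1. Before the full run, stain infected cells with an irrelevant IgG2a at the same concentration, and stain bacteria alone with your complete protocol. Both should give green cocci. Then use a protein A-deficient strain, ideally also lacking Sbi, after checking its uptake, or keep Cowan I and image fluorescently tagged caveolin-2 with antibody-free bacterial labelling. Blocking with excess human IgG may also work, but trust it only once the isotype control is dark.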